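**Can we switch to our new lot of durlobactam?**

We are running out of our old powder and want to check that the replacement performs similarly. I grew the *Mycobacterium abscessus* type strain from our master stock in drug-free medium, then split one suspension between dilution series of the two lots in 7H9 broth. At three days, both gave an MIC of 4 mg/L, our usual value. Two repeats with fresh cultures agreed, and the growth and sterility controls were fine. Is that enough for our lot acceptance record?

**Best answer**

Divide the new lot's MIC by the old lot's MIC from the same run, and check that they agree within one doubling dilution. You have 4/4 = 1 each time, at your usual value and with valid controls, so accept the lot.

There is a situation in which equal durlobactam MICs in broth should worry you. When you compare a later *M. abscessus* isolate or a variant with its parent, broth can conceal acquired resistance. Loss of the penicillin-binding protein PonA1, in particular, can raise the agar MIC more than sixteenfold while the broth value doubles or stays put. Such comparisons need agar dilution.

You, however, put one suspension of a susceptible strain into both series. The bacteria are the same on each side, so there is no difference in resistance to conceal. Only the powder varies, and a badly weakened powder would need a higher nominal concentration to stop growth.

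Record the lot numbers, MICs and controls, note that twofold dilutions cannot resolve small potency differences, and carry on in broth.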